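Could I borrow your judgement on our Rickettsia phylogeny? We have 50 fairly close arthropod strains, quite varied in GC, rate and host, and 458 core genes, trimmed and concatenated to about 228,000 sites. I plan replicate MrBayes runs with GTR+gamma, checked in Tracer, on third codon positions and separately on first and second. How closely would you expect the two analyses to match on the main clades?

Let's start with what differs between our two datasets besides codon position. We have about 76,000 third positions, mostly free to change synonymously, and 152,000 first and second positions constrained by protein function. The third positions evolve faster and follow GC bias more closely, while our GTR model assumes one composition across the tree. Unrelated AT-rich, fast lineages could therefore attract each other.

Would that error cancel in the comparison? Not reliably, because AT pressure also shifts amino acid usage, so both partitions could lean the same way. Replicate runs and good Tracer plots would only show that we had converged under that model.

So how large is the effect? To break up a main clade, convergent changes must outnumber the real shared changes along its stem. Rickettsia are all AT-rich, with genomic GC typically spanning only a few percentage points, though more at third positions. Among fairly close strains, wholesale saturation is unlikely, and even a stem of 0.01 substitutions per third site gives us roughly 760 changes. Bias could win on a very short internode beside a long branch, but is unlikely to dismantle well-separated groups.

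We should therefore expect the same main clades in both analyses, with posterior probabilities near one and considerably longer branches from third positions. Any disagreement should be confined to nearly identical strains, short deep branches or the attachment of a fast, AT-rich lineage such as the typhus group, if included. We can go ahead as planned and check any such node by recoding third positions as purines and pyrimidines.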